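An extra hydroxyl group marks the forms of the lipid Gb3 that barely budge in Fabry mouse kidneys during enzyme treatment. Nobody knows why. The other forms fall, but summing them all makes unequal treatments look alike. What I take from this reading is that any total carrying an inert portion understates what happens in the rest.

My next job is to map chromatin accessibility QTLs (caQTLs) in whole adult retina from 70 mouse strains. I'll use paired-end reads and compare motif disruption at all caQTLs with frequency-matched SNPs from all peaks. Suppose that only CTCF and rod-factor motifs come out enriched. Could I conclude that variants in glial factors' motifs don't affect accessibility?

My enrichment is also a total over unlike portions, so a strong local effect could look negligible. Variants in glial regions correspond to the treatable lipid, and those elsewhere to the stubborn forms. Glial enrichment would shrink toward none, and I might dismiss real regulators. The evidence comes from fly tissue, so for retina this is a suspicion to check.

Unlike lipid classes, my portions can't be told apart in the bulk measurement. I'll borrow each cell type's accessible regions from an independent single-cell ATAC atlas of adult retina. Within each set, I'll compare caQTLs with tested, non-associated SNPs from that same set, using Fisher's exact test and correcting across motifs and sets. A diluted glial motif should strengthen there. If it doesn't, I'll report only that I found no enrichment among caQTLs detectable in bulk.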